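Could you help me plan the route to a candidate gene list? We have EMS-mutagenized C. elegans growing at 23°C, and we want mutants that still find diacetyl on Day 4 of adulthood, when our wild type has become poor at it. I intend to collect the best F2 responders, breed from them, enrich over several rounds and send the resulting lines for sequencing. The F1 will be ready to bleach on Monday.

Every line you sequence must descend from a Day 4 hermaphrodite that has nearly exhausted her sperm, so secure those offspring first. Males supply sperm, but an earlier, temporary FUdR treatment can raise the yield beyond mating alone.

Give 25 µM FUdR from 48 to 72 hours after Monday's bleach, then wash the worms onto seeded, drug-free plates. Select at 144 hours and mate the responders with unmutagenized Day 1 males. Repeat on each round's F2. Evidence for the gain is limited, so first count offspring from mated wild type with and without the pulse.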